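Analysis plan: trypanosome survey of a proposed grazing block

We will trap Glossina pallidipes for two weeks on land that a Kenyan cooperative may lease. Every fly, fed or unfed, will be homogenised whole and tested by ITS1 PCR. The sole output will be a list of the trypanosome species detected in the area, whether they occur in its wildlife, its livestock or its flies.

An infection rate hastily calculated from these extracts could be too high, since abdomens can test positive for days after a fly merely swallows trypanosomes. That matters when the aim is prevalence in the flies, for which the head plus proboscis is preferred. Our aim is to list parasites present in any local host. DNA swallowed from a buffalo or a cow serves that aim as well as DNA from an infected fly, so we will use whole flies and retain fed specimens.

Bands of about 250 bp will be assigned to Trypanosoma vivax, about 480 bp to the T. brucei group and 600–700 bp to T. congolense. Runs will carry the routine positive and negative controls, and representative products will be sequenced as usual to confirm identity.

All confirmed detections will count equally, whatever the fly's feeding state. Each parasite so identified will be entered on the cooperative's list as having had its DNA detected in the area.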